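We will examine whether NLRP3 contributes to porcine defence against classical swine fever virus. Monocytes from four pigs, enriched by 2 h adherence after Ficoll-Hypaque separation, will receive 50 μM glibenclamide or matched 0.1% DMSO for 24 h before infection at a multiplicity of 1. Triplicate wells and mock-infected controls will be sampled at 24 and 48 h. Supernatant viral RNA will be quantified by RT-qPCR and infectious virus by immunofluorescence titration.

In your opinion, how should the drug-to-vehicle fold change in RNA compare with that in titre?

A monocyte in this experiment adheres, spends a day in glibenclamide and begins maturing towards a macrophage, but remains permissive to the virus. Its vehicle-treated counterpart has the same history. Once infected, it releases enveloped particles with little cytopathic effect, so supernatant RNA should mainly represent virions. These gradually lose infectivity at 37 °C while their RNA persists, but at similar rates in both arms.

The drug could harm the cell over this long exposure. However, losing producer cells lowers RNA and titre together. Separating the two would require enough lysis, whether toxic or pyroptotic, for noninfectious RNA to rival that in virions. Extensive lysis is unlikely at this commonly used concentration, and serum nucleases remove unprotected RNA. A viability measurement would help in interpreting the effect, but modest cell loss should barely alter the comparison.

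The two fold changes should therefore agree in direction and roughly in size, within the approximately two- to threefold precision of titration, although genome copies will greatly outnumber infectious units. If NLRP3 restricts the virus and remains inhibited during infection, both should rise. Agreement would support a change in virus output, though it would not by itself identify NLRP3 as the drug's relevant target.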